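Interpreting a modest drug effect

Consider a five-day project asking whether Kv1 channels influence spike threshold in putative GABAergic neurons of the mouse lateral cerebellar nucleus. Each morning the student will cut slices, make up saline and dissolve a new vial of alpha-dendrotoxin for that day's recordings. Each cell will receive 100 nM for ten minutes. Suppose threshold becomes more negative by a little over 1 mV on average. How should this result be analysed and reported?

The toxin in this project goes into solution on the day it is used. That matters because dendrotoxin kept as frozen aliquots appears to weaken over weeks in mouse cerebellar slice experiments, even when prepared as recommended. A faint response from stock that is undated, or beyond a working limit of about four weeks, needs a positive control or a repeat with fresh toxin. Here no solution is stored. Aliquot age cannot explain the small response, and a comparison of old and fresh toxin is unnecessary.

A small response is also what these cells ordinarily give. Their threshold shift averages about 1.5 mV, against about 4 mV in the larger, putative principal neurons.

The usual care for small effects is therefore enough. Block fast synaptic transmission and average at least 50 spikes before and during toxin in each cell. Restore the interspike voltage with steady current, since it affects spike shape and can move either way. Then report the mean paired difference, with its confidence interval, as the effect of dendrotoxin on threshold.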